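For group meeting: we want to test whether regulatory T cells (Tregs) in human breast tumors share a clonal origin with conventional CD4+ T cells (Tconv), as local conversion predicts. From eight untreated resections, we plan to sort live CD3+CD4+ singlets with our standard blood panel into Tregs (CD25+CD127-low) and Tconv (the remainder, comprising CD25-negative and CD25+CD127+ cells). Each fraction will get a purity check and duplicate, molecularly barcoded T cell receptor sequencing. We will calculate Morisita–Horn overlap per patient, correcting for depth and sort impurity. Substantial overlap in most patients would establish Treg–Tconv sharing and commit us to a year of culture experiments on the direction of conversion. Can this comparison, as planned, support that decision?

Overlap supports a shared origin only if it is measured reliably and the two fractions really contain different cell types.

The measurement is well covered. Molecular barcodes and duplicates address amplification and sampling noise, singlet gating limits doublets, and depth and missorting are corrected. Comparing within patients, with an index weighted toward abundant clones, makes coincidental receptor matches a minor contributor.

Cell identity, however, rests on a gate borrowed from blood. There, most conventional cells are resting, so CD25+CD127-low is a good proxy for Tregs. In a tumor, conventional cells encountering antigen can raise CD25 and lower CD127, placing them in the Treg gate. The CD25+CD127+ cells assigned to Tconv do not solve this, because that assignment captures only activated cells that retain CD127. Conversely, true Tregs with low CD25 fall into the remainder.

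An expanded conventional clone could therefore have its recently activated members in one tube and its other members in the second, with no conversion at all. The purity check would not reveal this, since it rereads the same markers and those cells sit correctly inside their gates. The impurity correction inherits the same blind spot.

The effect need not be small. Morisita–Horn overlap is dominated by the largest clones, which are also likely to be responding to antigen. If a few such clones dominate Tconv and supply even a fifth of an otherwise diverse Treg fraction, they could produce substantial overlap. The same biology could recur in all eight patients, so consistency offers no protection.

Identity thus needs evidence independent of the sorting markers. FOXP3 staining alone would fall short because activated human Tconv can express it transiently. Bulk demethylation of the FOXP3 Treg-specific region would estimate contamination, but would not show which clones were responsible.

As planned, the comparison cannot justify the year of culture work. The sorted fractions should instead undergo paired single-cell transcriptome and receptor sequencing, with Tregs defined by a broad program including FOXP3, IKZF2 and low effector cytokine expression. The conversion experiments should proceed only if, in most patients, clones still span convincing Tregs and convincing Tconv.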